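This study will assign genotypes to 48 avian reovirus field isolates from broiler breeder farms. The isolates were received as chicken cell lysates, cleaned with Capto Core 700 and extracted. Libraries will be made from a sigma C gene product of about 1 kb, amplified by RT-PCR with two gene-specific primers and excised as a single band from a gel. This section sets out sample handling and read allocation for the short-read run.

We will pool libraries equally, without host rRNA depletion. Depletion matters when total RNA from resin-treated lysate undergoes single-primer amplification, which also copies host RNA and can leave only a few percent of reads viral. Here the input is a gel-purified, gene-specific amplicon, so nearly all reads should be on target. For 200× depth, each isolate will receive at least 200 × amplicon length / (usable read length × passing fraction) reads, plus a margin for uneven pooling. We will trim primers, check coverage and genotype each consensus as usual.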